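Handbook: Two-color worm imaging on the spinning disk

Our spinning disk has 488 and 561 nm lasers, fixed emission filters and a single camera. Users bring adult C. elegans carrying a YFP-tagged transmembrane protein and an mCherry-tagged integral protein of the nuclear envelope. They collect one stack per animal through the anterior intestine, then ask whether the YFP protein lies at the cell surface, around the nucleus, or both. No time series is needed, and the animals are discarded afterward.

1. Prepare the animals with hot water. Mounting them alive leaves gut granules glowing under both lasers, and these filters cannot separate that light from the tags. Brief heating nearly eliminates it, while YFP and mCherry can keep fluorescing.
2. Confirm that both tags are membrane-anchored, as these generally hold their brightness and position. Reporters in the cytosol, nuclear interior or mitochondria, and peripheral membrane proteins, must be viewed alive.
3. Wash adults into a small drop of S medium in a polypropylene tube. Leave out levamisole, since it can elongate nuclei during heating.
4. Pipette in roughly 1 ml of water at 95°C, then cool quickly and restore S medium. Timing is not established, so work upward from a few seconds to a minute, stopping when granules disappear.
5. Mount on grooved 10% agar and record fixed and living siblings, plus untagged controls, without changing settings. Few reporters have been examined, so verify your own patterns and intensities between granules.
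6. Take any lumen measurements from living animals, because fixation turns the flat lumen into a tube.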